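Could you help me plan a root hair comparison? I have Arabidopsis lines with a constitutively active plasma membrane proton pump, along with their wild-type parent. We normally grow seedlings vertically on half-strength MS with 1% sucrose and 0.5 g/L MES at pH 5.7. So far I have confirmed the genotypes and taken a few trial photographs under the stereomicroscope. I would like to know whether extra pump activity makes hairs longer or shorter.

Most people would sow everything on the usual plates and compare mean lengths. That can give the wrong sign. Activated pumps release enough acid to overwhelm 0.5 g/L MES, which is only about 2.5 mM, and low external pH shortens hairs. A line can fall below wild type on those plates yet exceed it when the pH is held, so grow every genotype on both standard and 10 mM MES plates.

1. For a litre of the stronger medium, dissolve 2.165 g MS salts, 10 g sucrose and 1.95 g anhydrous MES, counting any MES in the salts. Adjust to pH 5.7 with KOH, bring to volume, add 8 g agar and autoclave.
2. Make matching plates with 0.5 g/L MES. Consider equalising potassium, since stronger buffer takes more KOH and activated lines are sensitive to high potassium.
3. Sow both sets together. Add wild type on a series from pH 5.7 to 5.0 to see what acidity alone does.
4. Photograph everything at one age, around three days. Measure several hundred hairs per group, using seedlings or plates as replicates.
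5. If possible, follow about ten hairs per genotype for eight to ten hours, because a short hair may have grown quickly and stopped early.
6. Calculate mutant minus wild-type length on each medium and test the genotype-by-buffer interaction. A deficit that vanishes or reverses at 10 mM points to medium acidification.
7. Confirm acid release by moving spare seedlings to weakly buffered plates with 0.006% bromocresol purple at pH 6.5. The dye turns yellow near pH 5.2.

No optimal MES concentration is established. If roots still acidify the 10 mM plates, try more while checking that wild type grows normally. Longer hairs there would not prove wall loosening, since pH may also act through nutrient uptake.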